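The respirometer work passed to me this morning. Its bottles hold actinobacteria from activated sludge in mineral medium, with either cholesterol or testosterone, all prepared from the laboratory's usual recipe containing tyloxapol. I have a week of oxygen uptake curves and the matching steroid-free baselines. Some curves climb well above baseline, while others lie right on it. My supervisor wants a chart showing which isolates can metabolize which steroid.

Measuring oxygen still leaves me dependent on delivery, and these flat curves only describe tyloxapol medium. A pair that fails there might respond with cyclodextrin or with nothing added. I cannot predict which from solubility or from that isolate's curve on the other steroid.

I'll rerun each flat pair in carrier-free, methyl-β-cyclodextrin and tyloxapol bottles, using concentrations the isolate tolerates. Every formulation needs its own steroid-free baseline and sterile steroid bottle. Repeatable extra oxygen uptake in any formulation, backed by steroid loss in whole-bottle extracts, counts as metabolism. Until then, those chart entries stay open.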